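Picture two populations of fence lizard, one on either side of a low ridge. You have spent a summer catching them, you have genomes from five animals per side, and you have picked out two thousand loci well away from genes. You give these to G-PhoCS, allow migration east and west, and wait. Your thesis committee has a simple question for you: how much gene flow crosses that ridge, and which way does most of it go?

Now, you will be tempted to copy down the two rates and announce that the bigger one wins. But if those lizards exchange more than about one effective migrant a generation, you could change only the seed and get a different amount, or the opposite winner.

Why? Most likely because they are nearly one population, and their genes hardly record who went where. The chain finds one workable story and stays with it. Your trace can look lovely, and your intervals tight, while another chain tells another story.

So first, run three independent chains at the very least.

Second, turn each into migrants per generation. Nm from east to west is the mutation-scaled migration rate from east to west, times theta for the west, over four. Always take the recipient's theta.

Third, lay the runs side by side. Is either direction above about one? Then both are suspect, even the tiny one. Don't pool conflicting chains, and don't go hunting for a correction factor, because none is established.

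Fourth, if you want to claim a direction, simulate lizards whose history you know. Match your population sizes, split time and sampling. Try one-way and equal migration at Nm of 0.01, 0.1, 1, 2 and 10, with repeated runs under your own settings. Do you get the true direction back? Does equal migration look unequal? The evidence for a boundary at one is narrow, so this is also how you find yours.

Fifth, show all the runs. You may summarise with the largest Nm, but call it a maximum, since it errs high.

Sixth, get outside confirmation from FST, f4 tests or ancestry tracts.

What do you tell the committee? Below one, with agreeing runs, give directions and credible intervals. Above it, say that gene flow is high and that you cannot resolve its exact size or direction, unless both your replicates and your simulations show otherwise.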